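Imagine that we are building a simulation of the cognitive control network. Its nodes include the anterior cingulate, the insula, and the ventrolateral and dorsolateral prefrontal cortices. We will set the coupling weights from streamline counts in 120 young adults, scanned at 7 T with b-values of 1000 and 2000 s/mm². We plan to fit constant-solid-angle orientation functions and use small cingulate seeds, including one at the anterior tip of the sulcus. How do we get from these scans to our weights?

Look at where the cingulate's links must pass: sideways, through deep frontal white matter. With these functions, anterior–posterior orientations dominate that territory and hold streamlines back from lateral targets. From the sulcus tip, you should expect no insular route in around 70% of people. Copy those counts into your simulation and you will nearly disconnect regions that macaque tracing shows are linked.

So begin with an ordinary run, using your anatomical constraints and a 5 mm diameter seed on the white matter surface at that tip. If the insular and ventrolateral routes are both dependable, you can use the counts.

If they are not, find the coronal slice containing the tip. Draw horizontally from the top of the orbitofrontal cortex to the cingulate surface, and stand a square on that line. Give it equal depth in front and behind to form a cube. The white matter inside is your working region.

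Now align your subjects so that a given voxel and direction mean the same thing in everyone. Order-6 functions on 362 shared directions will serve. For each voxel and direction, take the standard deviation across subjects.

Here is the step to remember. Within that region, in each person's native space, divide every amplitude by its matching standard deviation. Floor the near-zero divisors and return each voxel to its original total. Then track again with the settings untouched, using probabilistic runs for densities and deterministic runs to see the trajectories.

Both routes strengthen, but dorsolateral connections from the dorsal anterior cingulate gain about as much, and the division may just be flattening the functions. Because relative weights matter to us, compare it with deliberate flattening. Count streamlines to the insula, the ventrolateral cortex and a lateral target that tracers find weakly connected. If flattening performs equally well, try a sharper model or higher b-values. If division is more selective, use it, justify the links from macaque anatomy, and report the simulation with both corrected and uncorrected weights.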